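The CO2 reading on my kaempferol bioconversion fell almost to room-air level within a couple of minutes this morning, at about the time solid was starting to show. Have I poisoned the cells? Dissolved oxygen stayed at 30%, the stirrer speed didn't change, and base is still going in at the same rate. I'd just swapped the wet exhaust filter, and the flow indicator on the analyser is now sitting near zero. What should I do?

Your cells are very probably fine, and the analyser has lost its sample flow. If respiration had collapsed, dissolved oxygen would have climbed at constant stirring and airflow, and base demand would have changed. The solid appearing then is most likely just kaempferol exceeding its low solubility.

First make sure that the vessel can vent. If pressure is rising or tubing is bulging, turn the air down and relieve it through a filtered vent before loosening anything.

Then go over what you touched. A loose fitting or disconnected sample line is likeliest, since exhaust would escape before reaching the analyser. Next look for a clamp left closed, a kink, or a filter that is reversed or already wet. Briefly dipping the tubing downstream of the filter just under water will separate these. Steady bubbling puts the fault towards the analyser, so check its water trap, inlet filter and pump. No bubbling means a leak or blockage upstream.

Once flow returns, CO2 should recover within a few minutes. If it stays low, check the analyser with a bag of exhaled breath, which is about 4% CO2. Meanwhile, keep the feeds unchanged, follow oxygen and base use, and mark the gap as invalid data. Check the condenser cooling too, so that the new filter stays dry.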